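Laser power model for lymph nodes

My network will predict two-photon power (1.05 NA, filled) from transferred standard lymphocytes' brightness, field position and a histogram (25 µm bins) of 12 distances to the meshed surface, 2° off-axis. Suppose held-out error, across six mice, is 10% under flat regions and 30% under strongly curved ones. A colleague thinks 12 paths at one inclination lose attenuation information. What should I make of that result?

My first question is how much of the excitation cone those paths sample. A filled 1.05 NA objective in water has a half-angle of about 52°, with much of its power arriving at 30–40°. For a focus 200 µm deep, the cone crosses a flat surface over a radius of roughly 250 µm. Rays at 2° cross it only 7 µm from the axis. Even under a 30° slope, their lengths vary by only about ±4 µm, so all 12 fall into one or two 25 µm bins. The histogram is effectively a measurement of vertical depth.

Is the missing information large enough to matter? Under a flat surface, depth fixes every oblique path, so little is lost. Under a dome of 500 µm radius, however, a 40° ray to that same focus travels about 230 µm, against 260 µm under a flat surface, while the 2° distances are practically identical. With an attenuation length of roughly 100 µm, that changes transmission along the ray by about 35%, and the required power by perhaps 20–30% over the cone. That matches the size of the extra error. Field position and cell brightness could not reliably tell the network which shape lies overhead.

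I also wonder about mesh error and refraction at the curved capsule. These could contribute, but a 5 µm surface error costs only about 5% in power, and the modest index mismatch makes refraction a less compelling first explanation.

I therefore think your colleague is probably right about lost information, specifically because 2° is almost vertical. Twelve paths at a representative inclination could be adequate, whereas more paths at 2° would add nothing. I would recompute distances from the existing meshes at about 35°, or at 15°, 30° and 45°, and retrain with the same held-out mice. I expect the curved-region error to fall substantially and the flat-region error to change little.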